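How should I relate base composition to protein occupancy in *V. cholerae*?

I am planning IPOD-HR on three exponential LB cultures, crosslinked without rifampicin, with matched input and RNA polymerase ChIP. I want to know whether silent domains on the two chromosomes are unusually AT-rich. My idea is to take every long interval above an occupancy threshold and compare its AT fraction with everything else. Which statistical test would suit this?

Your choice of intervals matters more than your choice of test. Under these conditions, in one *V. cholerae* strain at any rate, some long, quiet regions are depleted relative to input. As a group they are AT-rich and include acquired DNA, and many overlap H-NS binding regions. The positive domains are quiet too, but they are GC-richer and enriched for metabolic genes. Your threshold would put the AT-rich class into the background, and you could conclude that silent DNA in general leans toward GC.

I would do it this way.

1. Call extended domains below zero as well as above it. Store them separately, because pooling could cancel their differences in composition.

2. Vet the negative calls, beginning with islands already known to be silenced. For each culture, plot the signal before polymerase subtraction beside input coverage and polymerase occupancy. Keep a region if it is consistently negative, well covered and low in polymerase. This guards against dips caused by subtraction or sparse reads. Passing makes it a candidate silenced region without demonstrating bound protein. If it fails any check, draw no conclusion about binding from the dip.

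3. For each class, calculate the AT fraction, (A + T)/(A + T + G + C), and subtract the AT fraction of the genome outside both classes.

4. Shuffle that class's positions 1,000 times, preserving domain number and lengths and avoiding the other class. Recalculate the difference each time and see where the real value falls in that distribution.

5. If you can get H-NS ChIP-seq or polymerase data from an *hns* deletion, examine both classes domain by domain, using wild-type boundaries. The deletion raises polymerase in some domains of each class and leaves the typical one unchanged, so sign cannot tell you which depend on H-NS.

For your figure, show three groups per chromosome: positive domains, vetted negative domains and the remaining DNA.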